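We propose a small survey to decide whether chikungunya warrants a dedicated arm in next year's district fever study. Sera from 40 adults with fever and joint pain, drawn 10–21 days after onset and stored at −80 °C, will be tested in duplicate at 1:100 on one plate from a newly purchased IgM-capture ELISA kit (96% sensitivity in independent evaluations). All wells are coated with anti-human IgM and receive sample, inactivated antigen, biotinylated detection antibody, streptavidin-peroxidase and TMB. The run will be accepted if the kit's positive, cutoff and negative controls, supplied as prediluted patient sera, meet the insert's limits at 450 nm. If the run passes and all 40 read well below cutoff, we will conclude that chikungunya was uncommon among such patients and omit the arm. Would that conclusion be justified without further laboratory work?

A well turns yellow only if serum IgM is captured, binds viral antigen and holds the detection reagents in place, so a failure anywhere in that chain would look like 40 uninfected patients. Degraded antigen or dead conjugate is the first concern with a new kit. However, the controls are patient sera in the same anti-IgM wells, and they can produce colour only through that same chain. Positive and cutoff controls within limits therefore exclude a general reagent failure and show that a weak response is detectable.

The controls are prediluted, so they do not test the dilution of the study sera. Yet 1:100 is a routine step, and a modest error would not push clear positives well below cutoff. That would take a gross mistake across the set, which nothing here suggests. Unrelated IgM competes for capture sites, but this is inherent in the format and already reflected in its clinical sensitivity. Serum biotin is washed away before streptavidin is added in the normal sequential procedure, and the same washing makes a high-dose hook implausible.

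The antibody could also be absent from true cases. That would matter for sera from the first few days of illness, but by days 10 to 21 chikungunya IgM is normally well developed, and it keeps well at −80 °C. The viral lineages are antigenically close enough that a local strain is unlikely to escape detection. Cross-reaction with other alphaviruses would add positives, so it cannot explain a negative plate.

What remains is sampling. With no positives among 40, the one-sided 95% upper limit is about 7.2%, or 7.5% after allowing for 96% sensitivity. If chikungunya caused even 15% of such illnesses, an entirely negative set would occur only about twice in a thousand surveys. Because the virus comes in outbreaks, this describes the population and period sampled and cannot guarantee a quiet following year.

The conclusion that chikungunya was uncommon among such patients would be justified with high confidence, and the arm can be omitted on that basis without further laboratory work.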